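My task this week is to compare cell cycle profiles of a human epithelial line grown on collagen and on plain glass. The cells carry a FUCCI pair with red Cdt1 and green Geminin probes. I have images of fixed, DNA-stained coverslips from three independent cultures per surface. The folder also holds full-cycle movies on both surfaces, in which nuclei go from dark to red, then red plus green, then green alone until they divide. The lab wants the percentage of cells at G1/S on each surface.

I should score these coverslips conventionally and count double-positive nuclei as G1/S. The movies show a single overlap per cycle in this very line, on both surfaces, with red staying off until after division.

The case that would need more work is a reporter like axolotl FUCCI, whose Cdt1 probe comes back ahead of mitosis. Two colors can then mean either G1/S or G2/M. Sorting those cells takes an EdU pulse that outlasts G2 plus M and ends at fixation, after which the negative ones are G1/S and the positive ones are G2/M. Labs have not seen that pattern uniformly, which is why anyone using a reporter should check its color order in living cells. Our movies already provide that check, so I have no reason to grow new cultures for EdU.

My procedure will be the following.

1. I will segment nuclei in the DNA channel, so that cells with no reporter signal are still counted, and set aside those with condensed chromatin as mitotic.

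2. I will subtract background and choose red and green thresholds, applying the same rules to both surfaces.

3. I will call red-only nuclei G0/G1, red-plus-green nuclei G1/S, and green-only nuclei S/G2.

4. I will list dark nuclei separately. Some are expected just after division in this line, although a large number would make me look for reporter silencing or signal lost during fixation.

5. For each culture, I will divide the double-positive count by the total number of nuclei and multiply by 100.

6. I will compare collagen with glass using the independent cultures as replicates, and show the other phases alongside.

I will describe the result as the percentage of cells at G1/S when the coverslips were fixed. If the lab later asks which surface makes cells divide faster, that will take measurements over time.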